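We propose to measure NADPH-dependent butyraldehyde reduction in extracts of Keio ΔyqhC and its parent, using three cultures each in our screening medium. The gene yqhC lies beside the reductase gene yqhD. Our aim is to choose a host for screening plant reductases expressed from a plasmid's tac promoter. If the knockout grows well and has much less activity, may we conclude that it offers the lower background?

Review: A deletion next to the gene behind the readout made me pause, because one intervention can disable two things and the wrong one get the credit. In irradiated, marrow-grafted mice lacking iNOS, for instance, poor recruitment to lymph nodes can pass for poor T cell division. And this Keio deletion does remove the start of yqhD, so low activity cannot demonstrate regulation by YqhC.

That error, however, requires a claim about which gene is responsible, and you make none. You want a host with little activity of its own, and you will measure exactly that. The background is equally low whichever loss produces it, and the tac promoter needs neither gene. Your conclusion would stand. Run the comparison as proposed, and use the library strain if it wins.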